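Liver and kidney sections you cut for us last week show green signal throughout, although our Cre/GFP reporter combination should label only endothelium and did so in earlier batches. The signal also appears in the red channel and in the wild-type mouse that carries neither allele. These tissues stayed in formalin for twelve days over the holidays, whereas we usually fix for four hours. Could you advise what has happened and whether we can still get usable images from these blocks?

This is almost certainly autofluorescence from the twelve days in formalin. Signal in both channels and in a wild-type mouse cannot be your reporter. Liver and kidney already fluoresce, and prolonged fixation adds background while weakening GFP.

The blocks are probably usable. I would cut fresh sections and stain with an anti-GFP antibody, using an HRP polymer and DAB to bypass fluorescence entirely. For paraffin sections, start with 20 minutes of heat retrieval, comparing citrate at pH 6 with Tris-EDTA at pH 9. Quench peroxidase with 3% hydrogen peroxide for 10 minutes, and avoid biotin detection, since both organs are rich in biotin. Include the wild type and an earlier good block. Vessel staining only in reporter mice confirms the rescue, and CD31 on an adjacent section will check the pattern.

If you need fluorescence, detect the antibody with a far-red secondary such as Alexa Fluor 647, where background is lower, and try TrueBlack or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes. Test on the wild type first, because Sudan Black can add far-red background.

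Avoid comparing intensities with earlier batches. If retrieval fails, you will need new tissue. Before the next holiday, fix for your usual four hours, then hold samples at 4°C in PBS with 0.02% azide.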